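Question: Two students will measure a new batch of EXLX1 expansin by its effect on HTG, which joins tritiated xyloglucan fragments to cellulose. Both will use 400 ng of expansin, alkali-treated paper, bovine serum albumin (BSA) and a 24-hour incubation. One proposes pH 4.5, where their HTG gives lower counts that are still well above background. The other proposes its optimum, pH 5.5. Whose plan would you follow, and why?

Model answer: The second plan ranks conditions by total signal, although the quantity sought is a change in that signal. Whenever one component is measured by its influence on another, these two rankings can disagree, and only a comparison with and without the component reveals it.

Here the total reflects HTG, and the change reflects expansin. Stimulation is insignificant at pH 5.5, so the second student could obtain handsome counts and declare a sound batch dead. It is moderate at pH 6–6.8 and strongest at 4.5, the lowest value tested. This could not be deduced from expansin's own broad pH range, and its cause is unknown.

Follow the first plan. Since the evidence is slender, confirm it with triplicates containing expansin or buffer at pH 4.5, 5.5, 6 and 6.8. After subtraction of inactive-HTG blanks, the ratio should be near 1 at 5.5 and clearly higher at 4.5. Both students are right to include BSA. Hold it at 0.33 mg/ml, so that a rise reflects expansin and not simply more protein.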